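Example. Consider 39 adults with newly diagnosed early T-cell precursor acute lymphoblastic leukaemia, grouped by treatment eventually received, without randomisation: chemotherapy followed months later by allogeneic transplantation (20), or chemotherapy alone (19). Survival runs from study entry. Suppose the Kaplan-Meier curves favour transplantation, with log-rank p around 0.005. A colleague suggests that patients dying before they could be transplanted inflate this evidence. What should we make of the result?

Two processes compete here: reaching transplantation, which takes roughly four to six months, and dying from the leukaemia or its treatment, which can happen within weeks. Everyone in the transplant group necessarily survived the wait. Anyone who died during it counts as chemotherapy alone, even if a transplant was intended. The question is whether this immortal time is large enough to matter.

For a rough calculation, suppose there were 24 deaths overall. With similar group sizes, the log-rank variance is about 24/4, or 6. A p value of 0.005 corresponds to 2.8 standard deviations, or about seven more deaths than expected in the chemotherapy group.

In this aggressive disease, mortality of 10 to 20% during the wait is plausible, giving four to eight deaths. Each adds slightly over half a death to that excess, because the test treats future recipients as at risk although none could have died. Six early deaths would supply about 3.3 of the seven. Removing their contribution leaves about 3.6 against a standard deviation of 2.1, giving p near 0.09. Even three early deaths would move p to around 0.02. These figures are illustrative, but a handful of deaths is clearly enough.

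Selection probably adds to the distortion, since refractory or frail patients may survive the wait yet never qualify for transplantation.

The colleague's objection is therefore sound: p of 0.005 very likely overstates the evidence, and the curves do not establish a transplant benefit. The data should be reanalysed with transplantation as a time-dependent exposure, using a Mantel-Byar test or Cox model that credits waiting time to the untransplanted state. A landmark analysis at about six months provides a check, with remission status and age considered as far as the numbers allow. The likeliest result is a smaller advantage with considerably weaker, possibly nonsignificant, evidence, although a real benefit may remain.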